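Anything shut behind a barrier can look scarce or inert just because the method never gets to it. I've been reading about kidney stone cultures. Brief hand grinding can give a negative plate from a colonized stone, probably because the few living microbes remain inside coarse fragments. Beating the stone to a slurry with beads can reveal them. So a weak result may describe how well the sample was opened.

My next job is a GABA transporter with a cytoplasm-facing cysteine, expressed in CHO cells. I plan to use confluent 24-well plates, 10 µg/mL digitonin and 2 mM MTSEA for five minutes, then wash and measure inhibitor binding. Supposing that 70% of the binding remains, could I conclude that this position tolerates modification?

I too would be judging hidden material after a single mild opening step. The membrane corresponds to the stone, digitonin to grinding, and unmodified transporters to the missed microbes. I suspect I'd understate the effect and wrongly call the position tolerant, though I can't know that for CHO cells. Nor can I pulverize my way out, since my assay needs functioning protein.

Millimolar MTSEA can inhibit only partly for lack of permeabilization, permeant label notwithstanding. I'll therefore cross a reagent series with digitonin from zero to beyond 25 µg/mL. Detergent-only wells at each dose will provide the baseline and show whether specific binding holds up. I'll use the lowest dose giving maximal inhibition, and claim tolerance only if binding remains once both titrations have flattened.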